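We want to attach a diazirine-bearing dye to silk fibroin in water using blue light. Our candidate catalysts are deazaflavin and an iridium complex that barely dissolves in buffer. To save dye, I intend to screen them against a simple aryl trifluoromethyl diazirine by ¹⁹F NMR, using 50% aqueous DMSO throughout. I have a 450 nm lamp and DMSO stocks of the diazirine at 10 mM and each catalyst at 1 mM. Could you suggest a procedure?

Screen deazaflavin in phosphate-buffered saline (PBS), with no DMSO beyond what your stocks bring in. When lit, this catalyst transforms DMSO into dimethyl sulfone and shortens its own life. Using 50% DMSO throughout could lead you to reject a catalyst that would work well on silk in water.

Start with 980 µL of PBS at pH 7.4. Pipette in 10 µL of diazirine stock, followed by 10 µL of deazaflavin stock. You now have 100 µM substrate, 10 µM catalyst and 2% DMSO. Make up the iridium samples at the same concentrations in 50% DMSO, because buffer alone would handicap that complex. Prepare a vial for each time point and an unlit control for each mixture.

Seal each vial and bubble argon through it for 10 minutes to remove oxygen, which quenches the excited catalyst and can contribute to its decay. Illuminate for 1, 2, 5 or 15 minutes. The short exposures will reveal differences that vanish once the substrate runs out.

Next, add 100 µM 4-(trifluoromethyl)benzoic acid and acquire the fluorine spectra. Expect this reference near −61.4 ppm, the diazirine near −64.2 ppm and its alcohol product near −76.6 ppm. With R as the diazirine-to-reference integral ratio and R₀ as its unlit value, the percentage converted is 100 × (1 − R/R₀).

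Should a curve level off early, check whether the catalyst's absorption band has faded and whether a dimethyl sulfone peak has appeared near 3.1 ppm in the proton spectrum.

Evidence on how much DMSO is too much is sparse, although 2% is tolerated. If you can, try each catalyst in the other's medium too, relying mainly on the buffer results. A water-soluble iridium analogue would let you compare directly in PBS.

Finally, confirm your choice with the real dye and fibroin in aerated buffer, since equal diazirine consumption does not guarantee equal attachment to protein.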